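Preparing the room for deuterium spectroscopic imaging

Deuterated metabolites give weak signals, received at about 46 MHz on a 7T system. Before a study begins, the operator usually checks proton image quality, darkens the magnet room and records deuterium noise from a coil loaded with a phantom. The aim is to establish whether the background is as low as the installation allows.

Darkness does not guarantee electrical silence, because ordinary switches may leave lamp drivers powered. Their interference would survive in both halves of an on/off comparison. The proper reference is therefore the lighting circuit isolated at its breaker, sometimes found in the technical room.

Once facilities approve switching and confirm that safety systems remain available, measure noise repeatedly at identical receiver settings with lights on, switched off and isolated. A state with R times the isolated noise standard deviation retains 1/R of the SNR. Isolate at every session unless ordinary switching proves just as quiet.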